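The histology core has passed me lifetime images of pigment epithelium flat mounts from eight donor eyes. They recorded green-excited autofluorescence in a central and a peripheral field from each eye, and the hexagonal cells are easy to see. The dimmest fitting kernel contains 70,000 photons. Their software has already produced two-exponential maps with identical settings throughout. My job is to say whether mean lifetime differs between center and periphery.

Is there any reason to redo these maps? I would worry if each kernel held only a few hundred photons. Such fits can read shorter than a single fit to all of a cell's photons, perhaps because so few arrivals define the slow decay. Here even the weakest kernel has 70,000, which puts me well outside that regime. Refitting cell by cell would gain me little, especially for field averages.

I'll keep the existing maps. After reviewing the residuals and instrument response, I'll mask tears and folds and average the amplitude-weighted lifetime across each field. Then I'll subtract central from peripheral values within each eye and report the mean difference with its confidence interval. If any eyes share a donor, I'll combine them first, since donors are my independent units.

Published experience of the low-count effect is uneven, so anyone wanting local confirmation can randomly halve one field's counts and check that its lifetime holds steady. My regional comparison can proceed on the kernel values.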